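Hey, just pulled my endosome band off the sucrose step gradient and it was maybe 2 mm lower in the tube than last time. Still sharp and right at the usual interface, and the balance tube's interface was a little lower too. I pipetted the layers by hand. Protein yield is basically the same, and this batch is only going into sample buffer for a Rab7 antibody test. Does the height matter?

No, the height doesn't matter here, so go ahead with the sample. On a step gradient, membranes collect at the boundary between two sucrose densities, wherever that boundary happens to sit. Your band was sharp, at the right interface and gave the usual yield. The lower interface in the balance tube points to a small difference in layer volume from hand pipetting. In a tube 14 mm across, 2 mm is only about 0.3 mL.

For the antibody test, 10 to 20 micrograms per lane on a 12% or gradient gel is a good starting point. Rab7 runs at about 23 kDa, so keep the dye front on the gel and avoid an overlong transfer. Run some whole-cell lysate or postnuclear supernatant alongside at equal protein as a positive control, plus a previous batch if you have one. If the sample is still heavy with sucrose, mix it well with the sample buffer so it loads evenly.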